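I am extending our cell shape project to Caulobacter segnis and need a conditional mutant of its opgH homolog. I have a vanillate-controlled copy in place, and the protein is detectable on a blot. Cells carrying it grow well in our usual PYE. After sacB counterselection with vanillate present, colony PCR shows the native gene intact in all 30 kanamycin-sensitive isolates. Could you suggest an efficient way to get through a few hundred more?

Colony PCR counts only the recombinants that survived construction, so the medium can decide which allele you find. With a deletion frequency f, the chance of missing it in n independent colonies is (1−f)^n. Your result already puts f below about 10%, and it could be near zero.

Change the medium before scaling up. In C. crescentus, OpgH depletion strains can be unobtainable in PYE yet recoverable in M2G, although they grow normally in induced PYE afterward. Periplasmic glucans protect cells at low osmolarity, which may explain this. The mechanism is unproven and may not carry over to your species, so run PYE alongside.

1. Make M2G with 6.1 mM Na2HPO4, 3.9 mM KH2PO4, 9.3 mM NH4Cl, 0.5 mM MgSO4, 0.5 mM CaCl2, 10 µM FeSO4-EDTA and 0.3% glucose. For plates, add these to agar autoclaved in water and cooled, at 1.5% final. Check that your parent grows on it.
2. Start again from introducing the deletion plasmid. Work at 30°C in M2G with 0.5 mM vanillate for recovery, kanamycin selection, outgrowth, sucrose selection and patching. This matters most, because any stage left in PYE could be the one that loses your mutant.
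3. Give each plating three to five days, adjusting by colony size.
4. Genotype about 24 sucrose-resistant, kanamycin-sensitive isolates per medium, with primers outside the homology arms. If none is deleted, reconsider the medium and whether your inducible copy complements.
5. Spot dilutions of any hit with and without vanillate, and examine washed cells for shape defects. C. crescentus bulges near the stalked pole after roughly five hours in PYE without inducer, but your timing may differ.
6. Maintain the confirmed strain with vanillate, which M2G cannot replace. If M2G was what worked, go back to it for every later construct.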